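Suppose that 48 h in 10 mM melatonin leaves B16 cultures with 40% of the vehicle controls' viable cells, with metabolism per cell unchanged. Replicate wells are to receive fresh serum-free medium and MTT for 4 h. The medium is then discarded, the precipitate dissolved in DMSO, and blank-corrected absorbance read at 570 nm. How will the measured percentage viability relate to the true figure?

Consider what a surviving cell goes through. After two days in melatonin, it receives fresh medium, and the small, membrane-permeant drug diffuses out within minutes. It then spends four hours without serum, reducing MTT. Could it recover enough to distort the result? Its metabolism already matches the controls, four hours allows little division, and control cells experience the same serum withdrawal. The ratio should barely move.

Melatonin could inflate the reading if it absorbed at 570 nm, but its indole ring absorbs in the ultraviolet, around 280 nm. Two medium removals also leave very little in the final DMSO, and the first largely removes any opportunity to reduce MTT directly.

The cell does keep its melanin, which a cell-free blank will not correct. However, pigment would need to be a substantial fraction of the formazan signal and differ per cell between groups. That is unlikely unless the cultures are heavily pigmented, which wells without MTT would reveal.

You should therefore measure about 40% viability, close to the true figure, with control wells in the assay's usual linear range. That represents viable cells relative to vehicle, whether the shortfall arose from death or slower growth.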